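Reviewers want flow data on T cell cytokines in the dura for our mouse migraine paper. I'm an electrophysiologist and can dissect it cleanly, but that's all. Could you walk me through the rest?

You'll stimulate the dura for four hours, digest it, then stain for the cytokines trapped inside the cells. Involve your flow core now for the panel and compensation controls. Each dura gives only hundreds to a few thousand T cells, so start by pooling three mice per sample, aiming for five pools per group.

Perfuse with cold PBS and peel the dura into cold RPMI, keeping the sinuses, where T cells concentrate. Leave it whole, since dural cells tend to survive stimulation better before digestion. Submerge it in RPMI with 10% serum, 20 ng/mL PMA, 1 µg/mL ionomycin and 5 µg/mL brefeldin A in a 37°C CO2 incubator.

After four hours, digest for 30 minutes at 37°C in 2.5 mg/mL collagenase D and 125 µg/mL DNase I, still with brefeldin. Pass through a 70 µm strainer, add the stimulation medium to recover stray cells, and wash twice at 400 g for five minutes. Then apply fixable viability dye in PBS, block Fc receptors, and stain CD45, TCRβ, TCRγδ, CD4 and CD8 for 25 minutes on ice. Fix and permeabilize with a kit, stain IFN-γ and IL-17A (or whichever the reviewers named), and acquire the entire sample.

Practice once on spare mice to check viability and yield, with a spleen suspension as a positive control and brefeldin-only duras to set gates. The pellet will be invisible, so leave a little liquid at each wash. If counts are too low, offer T cell numbers by flow plus cytokine qPCR on whole dura.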